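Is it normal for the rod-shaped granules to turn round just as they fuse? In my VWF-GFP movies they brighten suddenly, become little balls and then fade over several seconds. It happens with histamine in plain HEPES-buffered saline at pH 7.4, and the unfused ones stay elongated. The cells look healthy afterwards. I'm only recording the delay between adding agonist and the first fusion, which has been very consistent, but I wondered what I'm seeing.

Yes, that's normal. You're describing the classic appearance of Weibel-Palade body exocytosis.

The inside of a resting granule is acidic, around pH 5.5, which keeps the GFP partly quenched and the VWF packed into the long tubules that give the rod its shape. When the fusion pore opens, protons escape and the lumen rises to the pH of your saline, so the GFP suddenly brightens. The same pH rise, along with water coming in, makes the tubules lose their ordered packing, and the rod collapses into a ball. The fade is then the VWF leaving and dispersing, which takes seconds because the multimers are so large. Unfused granules are still acidic, so they stay elongated.

You may occasionally see one round up and linger, either because VWF has stuck at the release site or because the pore resealed before it could get out. Both began with fusion, so both can count for your purposes.

For your delay measurement, score the first frame of the sudden brightening, since that is closest to pore opening, whereas the fade also depends on how quickly the cargo disperses. With delays as consistent as yours, I'd carry on as you are.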